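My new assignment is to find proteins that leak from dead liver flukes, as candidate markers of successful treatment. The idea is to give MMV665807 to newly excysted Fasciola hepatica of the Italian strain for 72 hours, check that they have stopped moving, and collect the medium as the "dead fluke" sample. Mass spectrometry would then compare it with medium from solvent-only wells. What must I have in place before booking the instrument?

I need flukes that are demonstrably dead. MMV665807 stills these juveniles, but most keep intact membranes and active enzymes at three days, so I would mainly be sampling live-staining animals.

I'll log stillness as motility inhibition, save the medium, and wash the flukes. They then get 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C, shielded from light. Solvent controls should show green (viable) and killed controls red (dead). For dead material I'll first try 40 µM triclabendazole for 72 hours, submitting "dead fluke" medium only from wells confirmed red.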